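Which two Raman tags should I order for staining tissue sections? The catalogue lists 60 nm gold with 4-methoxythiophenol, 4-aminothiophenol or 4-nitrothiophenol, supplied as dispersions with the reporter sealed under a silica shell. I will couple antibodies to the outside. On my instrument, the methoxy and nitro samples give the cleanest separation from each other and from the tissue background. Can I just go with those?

Yes, order those two. Reporter choice threatens stability when you add thiophenols to bare citrate gold, which depends on surface charge to stay dispersed. There, electron donors such as methoxy can cause aggregation, so you would shortlist by positive Hammett constant first.

Your reporters are already sealed under silica. The coating step is over, and the surface facing the buffer is the shell. Choosing by spectral separation and tissue background is therefore right. Follow the supplier's coupling procedure, and keep single-tag spectra as references for unmixing.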